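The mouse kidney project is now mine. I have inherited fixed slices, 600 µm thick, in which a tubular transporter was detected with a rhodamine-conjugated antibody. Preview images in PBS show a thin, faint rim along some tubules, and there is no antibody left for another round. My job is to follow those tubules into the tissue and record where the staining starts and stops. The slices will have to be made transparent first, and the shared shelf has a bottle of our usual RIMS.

What catches my eye is the rhodamine. It is a xanthene, and that dye family is dimmed by iodinated contrast agents such as iohexol, the Histodenz in RIMS. The effect rises with concentration, so at 80-88% iohexol a faint rim could vanish and look like the end of expression.

I'll try OPTIClear, which lets other solutes carry part of the refractive index. For 10 mL I need 3.2 g iohexol, 2.05 mL 2,2'-thiodiethanol and 2.0 g N-methylglucamine in water, taken to pH 7-8 with HCl before topping up. Each washed slice gets at least three volumes for six hours, rocking at 37 °C, and goes straight to the microscope in that liquid.

That should shrink the loss, though some will persist. Support comes largely from dye tests and human brain, so I'll check both media on kidney offcuts. With settings locked, I'll divide each superficial rim's background-subtracted intensity by its earlier PBS value. Whichever medium retains more and still shows my deepest tubules gets the whole batch.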